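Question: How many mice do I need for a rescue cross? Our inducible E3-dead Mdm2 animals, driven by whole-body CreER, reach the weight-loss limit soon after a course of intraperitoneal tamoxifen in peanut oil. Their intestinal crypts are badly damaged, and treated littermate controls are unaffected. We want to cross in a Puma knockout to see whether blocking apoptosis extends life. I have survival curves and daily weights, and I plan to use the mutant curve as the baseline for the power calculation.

Best answer: Check that baseline before breeding, because there may be no early death to rescue. Once p53 is stabilized, an abdominal injection of tamoxifen in oil can wreck an otherwise viable gut. Your littermates lack that sensitivity, so their health does not clear the procedure. A successful cross might merely show protection from injection-related injury.

With approval, dose a small group of mutants and Cre-positive wild types subcutaneously, matching your earlier amounts. A suitable schedule above 20 g is 3 mg once, followed by 2 mg daily for three days. Track weight daily and take histology 5 and 10 days from the start. Compare allele-specific PCR and p53 staining with your stored tissues, and retest recombination in longer-term survivors. Support for the route effect is narrow, with little long-term follow-up, so this check matters.

If well-recombined mutants still die, calculate your sample size from the new curve. If they live, drop early survival as the endpoint. Look for persistent injury, such as raised plasma lipase, and size the cross from that measurement's variability.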